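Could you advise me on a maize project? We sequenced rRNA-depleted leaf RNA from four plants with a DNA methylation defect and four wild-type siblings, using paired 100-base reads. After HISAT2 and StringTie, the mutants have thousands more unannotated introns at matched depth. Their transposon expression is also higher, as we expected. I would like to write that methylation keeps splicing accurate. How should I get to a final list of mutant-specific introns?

Most people would first keep junctions with canonical motifs, long overhangs and support in several plants. False junctions can pass all three checks. HISAT2 can split a slightly mismatched, unspliced read between nearby repeat copies, inventing the same intron in every replicate. Your mutants make more transposon RNA, so this alone could produce an excess.

Go back to the alignments and run EASTR on each sample, or implement its test.

1. Extract 100-base windows centered on both splice sites of each junction.
2. Align the pair in minimap2 with k-mer length 3, minimizer window 2, chaining score 25, match 3, mismatch penalty 4, gap opening 12/32 and extension 2/1. Keep junctions whose windows do not align.
3. Take the central 30 bases of each aligned segment, and make a hybrid of the 15 exonic bases on either side of the junction. Map all three end-to-end to the genome with Bowtie2 and count hits.
4. Call the similarity two-anchored if it extends at least seven bases on both sides of both sites, with starts offset by under 14 bases. Flag these if both segments map repeatedly or the hybrid maps contiguously.
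5. Among the others, keep likely duplicated exons, which have offsets of at least 43 bases and no hybrid hit. Flag the rest only if both segments have roughly ten or more hits.
6. Remove alignments supporting flagged junctions, screen the guide annotation, and rerun StringTie.

Do not drop everything overlapping a transposon, since some of that splicing is real. Confirm that removals are mostly unannotated, check them with an independent splice predictor suited to plants, and compare the two assemblies. Very few reference transcripts should vanish, but inspect tandem gene families.

Finally, report each genotype's flagged fraction and recount distinct junctions. Interpret only the remaining excess. The screen has little experimental validation behind it, so test key survivors at the bench.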